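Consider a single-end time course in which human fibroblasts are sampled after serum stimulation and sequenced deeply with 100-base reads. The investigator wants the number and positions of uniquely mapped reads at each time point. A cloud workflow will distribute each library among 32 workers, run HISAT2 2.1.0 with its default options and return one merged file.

A merged file is not equivalent to the output of one continuous run. When HISAT2 processes a library in separate shards, some reads that would have had several placements are reported with only one. For paired-end data in 8–32 shards, unique reads increase by 1–2% and secondary alignments decrease by up to about a tenth. Single-end data undergo the same change on a smaller scale. The customary validation statistic, overall alignment rate, is almost unaffected and therefore cannot establish equivalence.

The appropriate test uses the quantities under study. Select a representative library and align it through the 32-worker workflow. Then align it twice on one worker, preserving the software version, index, options and threads per process. Tabulate unique reads, secondary alignments, changed positions and the measurement to be plotted over time. Disagreement between the one-worker runs estimates background variation.

This comparison measures sensitivity to sharding. It identifies neither the cause nor the more accurate output. Retain the workflow when its differences fall within background or are too slight to affect the interpretation. Otherwise, assign each library to a single worker.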